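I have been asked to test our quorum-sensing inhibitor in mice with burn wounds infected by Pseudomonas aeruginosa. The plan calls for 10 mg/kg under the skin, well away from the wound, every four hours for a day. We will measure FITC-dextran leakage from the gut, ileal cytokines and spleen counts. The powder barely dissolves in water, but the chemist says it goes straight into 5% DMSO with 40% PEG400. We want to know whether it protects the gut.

Before I accept that recipe, I need to ask what it would do alone. PEG400 stops P. aeruginosa growing at roughly 35–40%, and 5% DMSO slows it. Both are anti-inflammatory. Even from a distant injection site, the mixture can lower organ counts and cytokines, and with frequent dosing I could lose about half the gut leakage I hope to treat.

Against untreated mice, I would credit the drug with the solvent's work. A matched vehicle group would not rescue me, because the drug cannot prevent damage that the solvent has already prevented. So I will choose for inactivity first and solubility second.

1. I will leave out DMSO and PEG and start with sulfobutylether-β-cyclodextrin at 10–20% w/v in sterile water.
2. Concentration is dose divided by dosing volume, so 10 mg/kg at 5 mL/kg requires 2 mg/mL.
3. I will add the dry compound, stir or sonicate, check pH and tonicity, sterile-filter once clear, and assay concentration and stability.
4. If it will not dissolve, I will try a carboxymethylcellulose suspension or sesame oil, neither of which may go into a vein.
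5. I will grow our strain with each excipient, the complete vehicle and medium alone, keeping nutrients equal and watching for slowed growth as well as none.
6. I will pilot the vehicle against equal-volume saline in burned, infected mice, with the real route, schedule and readouts. I will accept it only if any shift is small beside the expected drug effect.
7. Both controls will stay in the main experiment. If DMSO or PEG proves unavoidable, I will minimize total exposure and size the groups for a smaller effect.

The animal evidence against the mixture is limited to one frequently dosed model, and cyclodextrin is not proven inert either. That makes the pilot the step I must not skip.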